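A biochemist would naturally assume that two identically purified enzymes differ only at the mutated residue. Yet bacterially made AMPK with one cysteine replaced also lacks a phosphate that supports drug binding, possibly because that cysteine's oxidation prompts self-phosphorylation. The mutant can look unresponsive despite being functional.

An imaging scientist might similarly assume that detergent only takes lipid from brain tissue. It also swells the sample and can remove iron, so the lost MRI contrast probably overstates lipid's role. Each comparison contains more differences than its designer counted.

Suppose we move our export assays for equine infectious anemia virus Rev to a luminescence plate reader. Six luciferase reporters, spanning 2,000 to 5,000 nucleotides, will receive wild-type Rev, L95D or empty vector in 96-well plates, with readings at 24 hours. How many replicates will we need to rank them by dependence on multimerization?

This ranking treats one alteration as one difference. Any accompanying damage adds a bias that repetition cannot average away. The counterpart of the missing phosphate and the swelling is that L95D also loses nuclear localization, failing even on tolerant transcripts. Luciferase reporters are untested, but suspect that all six would sit at background and seem equally dependent. Settle the construct before the sample size.

1. Use L95D with a C-terminal SV40 nuclear localization signal, which partly restores localization, or the milder, normally localized E109K.
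2. Check location by immunofluorescence and self-association by co-immunoprecipitation.
3. Pilot the shortest and longest reporters, measuring RNA as well as light. Dependence tends to increase with length, so the shortest should fare better. Failure of both suggests a general defect.
4. Set replicate numbers from the pilot's variation between independent transfections, and report each result for that transcript only.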